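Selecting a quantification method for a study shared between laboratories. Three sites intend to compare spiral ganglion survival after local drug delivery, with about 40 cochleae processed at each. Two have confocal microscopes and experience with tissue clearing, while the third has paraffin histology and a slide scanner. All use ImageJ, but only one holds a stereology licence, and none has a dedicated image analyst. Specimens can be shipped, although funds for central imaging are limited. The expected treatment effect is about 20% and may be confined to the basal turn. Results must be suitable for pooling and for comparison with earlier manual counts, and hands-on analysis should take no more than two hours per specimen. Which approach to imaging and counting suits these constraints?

I'd use paraffin sections at all three sites, scanned at the third and counted manually in ImageJ. This needs no licence or analyst and should best match your earlier counts.

1. Fix and decalcify to one protocol, such as overnight 4% paraformaldehyde followed by 10% EDTA. If the histology site can handle 120 cochleae, embed and cut them all there to keep shrinkage consistent.
2. Cut 5 µm midmodiolar sections and stain five, about 30 µm apart, with haematoxylin and eosin.
3. Share coded scans, outline Rosenthal's canal and count with Cell Counter, following your earlier counting rule. Measure some nuclear diameters, since enlargement inflates profile counts.
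4. Prespecify basal density as the primary outcome, because averaging turns could dilute the effect. Include controls at every site and site in the model.
5. Pilot six cochleae to check timing and agreement, aiming for counters within 5 to 10%, then double-count a tenth of the study. Expect roughly an hour of counting each.

Clearing with confocal imaging is better if electrodes must stay in place or you need total neuron numbers, provided two sites can absorb the imaging. Stereology is preferable if cell size changes substantially, but may exceed your time limit. Avoid mixing paraffin and clearing, since differences in shrinkage could rival your 20% effect.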